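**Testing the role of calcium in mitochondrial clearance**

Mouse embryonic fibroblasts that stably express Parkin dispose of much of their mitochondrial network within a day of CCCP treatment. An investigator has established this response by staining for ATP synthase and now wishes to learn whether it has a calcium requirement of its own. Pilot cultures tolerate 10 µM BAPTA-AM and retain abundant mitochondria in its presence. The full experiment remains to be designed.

Select a chelator concentration that preserves general autophagic flux before scoring any more mitochondria. At the customary 10 µM, BAPTA-AM can arrest the shared degradation pathway in otherwise viable cells, making a mitophagy-specific requirement appear larger than it is.

Compare vehicle with 2.5, 5 and 10 µM in both resting and CCCP-treated cultures. Limit exposure to a short pulse of about 3 h, and use the same loading procedure throughout. Treat one of each pair of wells with 200 nM bafilomycin A1 for roughly 2 h, then measure loading-normalized LC3-II by immunoblot:

Flux = LC3-II with bafilomycin − LC3-II without bafilomycin.

The subtraction matters because LC3-II accumulates during both induction and blocked turnover. Carry forward only concentrations whose flux resembles vehicle, and count cells retaining more than five mitochondria the next day. Inhibition confined to the rejected concentrations leaves specificity unproven.

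A provisional working dose for Parkin-expressing RPE1 cells is 5 µM. Its basis is narrow, and replicate blots must establish whether fibroblasts have a similar window.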